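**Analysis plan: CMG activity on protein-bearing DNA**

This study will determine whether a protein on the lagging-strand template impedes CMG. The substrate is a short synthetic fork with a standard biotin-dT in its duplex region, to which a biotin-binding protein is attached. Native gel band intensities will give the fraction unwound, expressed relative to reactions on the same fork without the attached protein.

The primary estimate will come from reactions receiving CMG with ATPγS first, traptavidin second and ATP last. Attaching the obstacle beforehand can approximately halve yield, apparently by obstructing loading, and would overstate any barrier to movement. That order will be run in parallel, and inhibition unique to it will be attributed to loading.

Traptavidin is specified because streptavidin dissociates from this linkage in duplexes, though not appreciably from single strands. Data will qualify only if the duplex retains its protein during a helicase-free biotin challenge matching the assay's time and temperature.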